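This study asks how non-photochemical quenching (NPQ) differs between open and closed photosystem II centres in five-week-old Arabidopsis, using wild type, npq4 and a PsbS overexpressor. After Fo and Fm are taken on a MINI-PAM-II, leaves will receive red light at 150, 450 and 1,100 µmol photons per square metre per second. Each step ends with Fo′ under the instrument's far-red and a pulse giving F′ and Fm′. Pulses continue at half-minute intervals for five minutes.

Instrument calibration will precede any genotype comparison. The integrated far-red may strengthen the measuring beam, and even a slight rise would erase much of the Fo − Fo′ difference. We will determine g, the far-red on/off signal ratio of an inert fluorescent target at the study settings, and test a non-fluorescent blank for offsets. All values acquired under far-red will be divided by g.

We will then deduct 30% of Fo from all values for photosystem I, repeating the analysis at 20% and 40%.

The primary outcome will be NPQopen/NPQclosed, where NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1. Only measured Fo′ will be accepted.

Because quenching can relax during reopening, validation will use the nearly simultaneous F′ and Fm′ pairs. Fm/F′ − 1 will be regressed on NPQclosed leaf by leaf, omitting points under actinic light or with incomplete reopening. The slope should reproduce the primary outcome, with an intercept close to Fm/Fo − 1. Disagreement will prompt a review of calibration and reopening. No genotype's ratio will be applied to another.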